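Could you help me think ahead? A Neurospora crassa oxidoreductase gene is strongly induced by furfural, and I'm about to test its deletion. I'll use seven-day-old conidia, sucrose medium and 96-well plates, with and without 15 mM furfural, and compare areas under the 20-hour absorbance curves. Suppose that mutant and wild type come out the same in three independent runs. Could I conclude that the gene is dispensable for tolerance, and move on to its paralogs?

You would be drawing a broad negative conclusion from one number, taken under one condition. Tolerance involves starting to grow and continuing to grow, and a test that samples only part of that, under mild stress, can give identical results for strains that really differ.

In your case, 15 mM takes only about a tenth off wild-type growth in liquid, and curve area blends lag with later inhibition. Raising the dose would not be enough, either. Some Neurospora deletions are indistinguishable from wild type in microplates but clearly sensitive on furfural agar. The cause hasn't been established, so I can't tell whether yours would be one. You could report no detectable difference in early liquid growth at 15 mM. Anything more might send you after redundant paralogs when the single deletion already has a phenotype.

Don't give up on this strain until it has been tested on agar too. Use 0, 30 and 60 mM in both formats, with three independent replicates beside wild type. Replace curve area with separate scores for lag delay and endpoint inhibition, and count germination at four and six hours. Follow the colonies for several days, allowing for a stall of some 40 hours at the top dose, and compare extension rates relative to untreated controls. If a defect appears only on agar, do the complementation on agar as well.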